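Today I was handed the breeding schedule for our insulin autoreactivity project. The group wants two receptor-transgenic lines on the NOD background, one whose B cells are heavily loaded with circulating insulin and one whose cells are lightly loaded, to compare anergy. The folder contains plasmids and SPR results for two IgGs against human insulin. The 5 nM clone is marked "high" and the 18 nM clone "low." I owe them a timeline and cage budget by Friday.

Every cage I budget rests on those two labels, and both come from soluble protein. A severalfold SPR gap can reverse once the antibodies sit in a B cell membrane, even with monomeric antigen and receptor density held constant. We might then interpret the whole anergy comparison backward. The evidence is slim and the mechanism unknown, so I should measure the order before assuming anything.

My first milestone will be B cells expressing each membrane form, plus a nonbinder. I'll match surface immunoglobulin with a Fab stain and titrate insulin from 0.1 nM to 10 µM, remembering that it self-associates at the top. I need mouse insulin too, since that is what the animals make. After quick, uniform washes and detection with a noncompeting antibody, I'll subtract background and normalize to saturation. A chase of labeled insulin with excess unlabeled insulin will give koff and a half-life of 0.693/koff.

Occupancy at physiological levels will assign "high" and "low," with half-life as support. Then I'll transfer cells into NOD hosts and stain for captured insulin about a week later. Cage spending starts after that.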